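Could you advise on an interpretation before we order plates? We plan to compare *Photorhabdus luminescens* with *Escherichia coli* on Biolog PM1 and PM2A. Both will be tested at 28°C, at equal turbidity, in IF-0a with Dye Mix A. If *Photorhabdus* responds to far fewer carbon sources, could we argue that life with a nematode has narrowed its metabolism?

Thanks for asking early. You are treating identical conditions as equally favorable conditions. When two organisms share a test medium that hampers only one, that one seems less capable across the board, however carefully everything else is matched.

Your fluid suits *E. coli*, but it is reported to inhibit growth and respiration in *Photorhabdus*. The strains tested also couldn't use inorganic nitrogen, so they may lack a nitrogen supply even where the carbon source is usable. The inhibition is unexplained and comes from a single laboratory's work, but it would produce just the contrast you hope to see. You could mistake false negatives for evolutionary losses.

Run *Photorhabdus* in ammonium-free modified M9 salts at pH 6.8, with 1× dye and 0.05% Casamino Acids. Keep that supplement low, since it also provides carbon and can raise the background. Check that mannose gives strong color and the no-carbon control gives little. For a matched comparison, check *E. coli* in this mix too, and count only substrates whose triplicate curves consistently exceed their own plate's negative control.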